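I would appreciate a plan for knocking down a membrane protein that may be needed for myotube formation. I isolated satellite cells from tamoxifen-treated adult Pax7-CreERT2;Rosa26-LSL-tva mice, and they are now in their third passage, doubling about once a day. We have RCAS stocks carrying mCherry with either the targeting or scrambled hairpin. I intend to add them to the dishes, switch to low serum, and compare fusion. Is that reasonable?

Yes, go ahead. RCAS's preference for dividing cells becomes a concern when satellite cells must stay quiescent in intact muscle. There, repeated concentrated tail-vein doses can give enough labeling without injury, although mixed results between labs make a pilot necessary. Your cells double daily, so ordinary infection in growth medium suits them. Infect parallel cultures, allow a few days for expression, and confirm mCherry and knockdown. Replate at equal density, lower the serum, and compare the fraction of nuclei inside multinucleated, myosin-positive myotubes across independent cell preparations.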